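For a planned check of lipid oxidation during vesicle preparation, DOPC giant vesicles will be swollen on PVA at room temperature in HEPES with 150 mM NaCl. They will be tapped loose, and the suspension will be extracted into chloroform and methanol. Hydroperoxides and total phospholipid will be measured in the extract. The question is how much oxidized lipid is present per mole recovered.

1. Note what the assay receives. In this saline, DOPC swells as crowded hemispheres attached to the PVA, and tapping releases clusters. That matters when vesicles must be imaged one by one, which calls for gentle pipetting just above a lightly loaded film. Here every membrane is dissolved before measurement, so clustering has no effect on the reading.
2. Tap the chamber in the normal way. Whether crowding or adhesion holds the released vesicles together, the solvent will disperse their lipid just the same.
3. Move the suspension, clumps included, into a glass tube. The clumps are part of the sample, and glass withstands chloroform.
4. Extract promptly in a fume hood, away from strong light, to limit further oxidation during handling.
5. Carry a buffer blank through the same extraction, so that reagent background can be subtracted.
6. Divide the hydroperoxide content by the phospholipid measured in the same extract, since recovery can vary between chambers. Report that ratio, and keep tapping as the harvest for this assay.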